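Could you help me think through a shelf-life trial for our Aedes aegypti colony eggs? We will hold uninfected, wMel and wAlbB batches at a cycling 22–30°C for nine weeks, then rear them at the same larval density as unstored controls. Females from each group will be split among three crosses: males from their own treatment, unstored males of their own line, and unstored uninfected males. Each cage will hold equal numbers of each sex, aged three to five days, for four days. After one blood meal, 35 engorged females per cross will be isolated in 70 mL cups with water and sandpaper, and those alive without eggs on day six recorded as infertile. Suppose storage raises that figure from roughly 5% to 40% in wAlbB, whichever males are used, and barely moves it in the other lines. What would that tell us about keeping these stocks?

The first thing to settle is what an eggless female means. Virgin Aedes aegypti will feed but usually hold their eggs, so females that missed mating could be scored as infertile. To explain this result, though, about a third of the stored wAlbB females would have to miss out in all three crosses while the other groups mated normally. Four days in a cage with equal numbers of mature males is ample for nearly all females to be inseminated, and the 5% baseline shows how little is lost under those conditions. Even if storage made wAlbB females unwilling to mate, that would be a reproductive defect in those females, with the same cost to your colony.

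The crosses place the problem on the female side, since unstored males do not rescue it. Cytoplasmic incompatibility does not fit, because it reduces hatching, and wAlbB females are compatible with both wAlbB and uninfected males. Matching larval density and selecting engorged females take care of crowding and missed meals. With 35 females per cross, you would be comparing about 2 eggless females with 14, three times over, which is far beyond sampling noise.

The result would therefore mean that nine weeks of egg storage at 22–30°C leaves a large share of your wAlbB females infertile, even though they survive to adulthood and feed. Laying females fall from 95% to 60%, so expect roughly a third fewer egg batches, on top of any loss of hatch in storage.

Put the wAlbB stock on a shorter rotation, hatching its eggs well before nine weeks and preferably within the first few. If you must recover it from old papers, rear roughly 1.6 times the usual number of females. The wMel and uninfected stocks tolerate nine weeks as far as this measure of fertility goes.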